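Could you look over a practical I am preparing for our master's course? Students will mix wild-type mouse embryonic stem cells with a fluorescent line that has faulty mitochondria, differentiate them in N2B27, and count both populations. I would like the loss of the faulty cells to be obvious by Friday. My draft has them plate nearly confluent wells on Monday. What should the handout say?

Plating near confluence is the customary way to encourage competition, but it could spoil your demonstration. Crowded cultures probably consume the proline needed to silence the faulty cells' protective stress response, so those cells survive.

Have students seed about 20,000 total cells/cm² in both mixed and single-line wells, then feed equal volumes daily with roughly 0.2 mM proline. On Friday, they divide the faulty line's fold growth in mixture by its fold growth alone and subtract that from one. Other laboratories report mixed results, so rehearse with twofold density steps and choose the clearest elimination with healthy controls.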